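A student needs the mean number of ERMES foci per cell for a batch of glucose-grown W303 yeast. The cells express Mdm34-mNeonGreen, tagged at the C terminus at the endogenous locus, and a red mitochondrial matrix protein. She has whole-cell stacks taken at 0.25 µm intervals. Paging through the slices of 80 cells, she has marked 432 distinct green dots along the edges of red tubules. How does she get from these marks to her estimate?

Each dot arises when many tagged molecules gather in one small region. Counting dots therefore counts resolvable ERMES sites, provided the reporter clusters at those sites. That condition can fail with C-terminally tagged Mmm1, which forms foci away from mitochondria and partner subunits in about a quarter of cells.

Here the reporter is Mdm34 and the dots border mitochondria, so ordinary counting applies. Summing over cells and dividing gives mean = total foci / total cells = 432 / 80 = 5.4. She can report 5.4 ERMES foci per cell without correction.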